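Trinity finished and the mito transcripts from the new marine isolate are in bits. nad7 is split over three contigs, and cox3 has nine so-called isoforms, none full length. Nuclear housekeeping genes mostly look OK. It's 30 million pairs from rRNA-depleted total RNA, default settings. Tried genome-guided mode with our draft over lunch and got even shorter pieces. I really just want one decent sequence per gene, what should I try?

I'd pull out the mitochondrial reads and build each transcript by extending from your best fragments. Assuming this is a diplonemid, its genes are split into separately transcribed modules that are then joined and edited. Total RNA contains precursors and partly joined intermediates, which Trinity reports as fragments and isoforms. Genome-guided mode makes that worse by separating reads by locus.

- Find the pieces with tblastn, using diplonemid mitochondrial proteins and genetic code 4, and order them along each protein. Your three nad7 contigs may already cover most of the gene.
- Trim off sequence that continues from a module into its genomic flank. The nine cox3 isoforms will probably collapse into a few compatible pieces.
- Bait read pairs with those pieces using BBDuk at a k of about 25, and merge overlapping mates with BBMerge.
- Search the reads for the last 25 to 30 bases of each piece, in both orientations. Follow those that enter the next coding piece, even if precursor reads outnumber them, and repeat until you reach the ends.
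- Remap the reads to the finished sequences. Look for a continuous reading frame and, as a rule of thumb, ten or more distinct reads across every junction.

Keep well-supported runs of T at junctions and clustered A-to-G or C-to-T differences from the genome, since these are probably editing. Avoid low-complexity filtering, which can discard those very reads.

The contig ends will tell you if something else is wrong. Deep coverage with competing continuations fits processing intermediates, while coverage dwindling to a few reads means too little data. If depth is in the thousands, errors may also be tangling the graph, so normalise the baited reads to about 100-fold and try rnaSPAdes.

For any gene that stays broken, run RT-PCR on oligo(dT)-primed cDNA with primers in the outermost modules, and Sanger sequence the band of the expected size. With only a couple of stubborn genes, that is often quickest.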